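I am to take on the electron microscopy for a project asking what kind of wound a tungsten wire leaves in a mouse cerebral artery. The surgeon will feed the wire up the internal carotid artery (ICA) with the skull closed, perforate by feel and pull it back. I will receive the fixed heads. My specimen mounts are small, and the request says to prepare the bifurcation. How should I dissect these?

Before trimming anything, I need to secure the whole intracranial ICA from the carotid canal onward, with a middle cerebral artery stump and the proximal anterior cerebral artery. Nobody will have seen the exit, and the surgeon's sense of resistance cannot locate it.

Blunted Prolene filaments can pierce the proximal ICA in mice, in half or more of freshly euthanized animals and at an unknown rate in live ones. I don't know whether tungsten behaves similarly. Stiffness might matter, but that is a guess, and any blindly advanced wire may stray. Keeping only the bifurcation could discard my wound.

I'll divide the artery among labeled mounts only after inspecting it, then search from the proximal end. Intact recovery isn't assured, so I'll save the skull bases and examine the stump whenever I find no complete breach.

I'll also ask to trace the wire in place in 6–10 freshly euthanized mice, using our usual setup. Even if every exit is at the bifurcation, I'll keep the whole segment.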